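Does a peak belong entirely to the substance on its label? In magnetic resonance spectra of mouse lumbar cord, the signal customarily called myo-inositol is probably mostly glycine. The two resonate so close together that measuring the peak's area can overstate myo-inositol and wrongly suggest a glial response.

Drug analysts face a similar ambiguity. One Raman band can sit at the same position in a melted drug and in an unexpected crystal form, so crystals get recorded as amorphous material. In both fields, one address has more than one occupant.

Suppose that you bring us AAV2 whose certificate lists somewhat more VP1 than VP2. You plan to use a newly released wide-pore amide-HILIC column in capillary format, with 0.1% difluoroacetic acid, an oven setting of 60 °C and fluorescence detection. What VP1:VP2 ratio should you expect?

Your address is a retention time, and VP1 may partly occupy VP2's. On the analytical-scale column for which the effect is known, 60 °C causes enough overlap to cut the ratio roughly in half and make VP2 look more abundant, despite three reproducible peaks. We would therefore suspect a low ratio and a needless dispute with your supplier, although your column may behave differently.

We advise starting near 25 °C, since cooling improves this pair's separation in the established method. Compare one sample at 25, 45 and 60 °C, watching for VP2 to gain what VP1 loses. Choose by resolution, checking recovery and carryover. If overlap remains, request intact mass spectrometry or report the pair's combined amount.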